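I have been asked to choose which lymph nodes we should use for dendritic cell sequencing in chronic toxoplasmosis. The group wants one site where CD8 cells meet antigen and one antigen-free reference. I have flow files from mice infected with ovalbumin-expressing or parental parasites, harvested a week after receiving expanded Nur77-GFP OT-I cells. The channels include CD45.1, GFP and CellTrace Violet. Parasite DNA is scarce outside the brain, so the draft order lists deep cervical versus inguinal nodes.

The whole order rests on calling each node correctly, so I need to settle that first. Ranking by GFP would be quick, but expanded cells can look equally green on day seven with or without ovalbumin, even when dye dilution differs four- to sixfold. Evidence for that failure is narrow, so I will check whether GFP separates our two infections. Division will make the call.

I will gate CD45.1 donors, define fully diluted using unlabelled host CD8 cells, and calculate the percentage of donors in that gate. For each node type, I will subtract the parental mean from the ovalbumin mean and look for a positive difference across experiments.

The inguinal reference worries me most. Non-draining nodes can be just as positive as cervical nodes despite a faint PCR signal, possibly because antigen lingers from acute infection. If ours are, I cannot call them antigen-free, and matching nodes from parental-infected mice should supply the ovalbumin-free reference.

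Divided cells also travel. Before we pay to sequence a supposed presentation site, I will request an earlier harvest or an egress block after homing.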